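When does an unchanged signal hide a change? Researchers remove the cofactors CBP and p300 to ask whether an introduced protein needs them to bind chromosomes. But removal can boost production of that protein, possibly covering up weaker binding and making the cofactors seem unnecessary.

Bacteriologists face the reverse. They measure a promoter's response to oxidants through a reporter enzyme, and induction can read too low, probably because oxidants spoil the enzyme or its synthesis. Both treatments reach the apparatus that generates the measurement.

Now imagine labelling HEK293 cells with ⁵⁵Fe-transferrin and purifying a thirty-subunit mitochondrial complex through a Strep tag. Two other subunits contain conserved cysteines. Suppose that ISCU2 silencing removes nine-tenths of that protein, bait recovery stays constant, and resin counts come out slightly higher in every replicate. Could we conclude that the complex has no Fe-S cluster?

Our intervention, too, affects the delivery of what we detect, and extra delivery can disguise a loss. ISCU2 resembles the cofactors, and imported iron the surplus protein. Unlike the oxidants, this treatment pushes the reading upward: depleted cells amass mitochondrial iron, which probably contaminates the resin as aggregates. We could be dismissing a real cluster.

So higher counts after ISCU2 depletion are no evidence against one. The rise varies between laboratories, and you should check lysate iron and control-resin counts under your own knockdown. Don't rely on subtracting that control, which is an unvalidated fix. Deplete the candidate ligating subunits, verify similar lysate ⁵⁵Fe per milligram, and blot for bait and partners. Specific binding should drop toward an unrelated mitochondrial bait.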